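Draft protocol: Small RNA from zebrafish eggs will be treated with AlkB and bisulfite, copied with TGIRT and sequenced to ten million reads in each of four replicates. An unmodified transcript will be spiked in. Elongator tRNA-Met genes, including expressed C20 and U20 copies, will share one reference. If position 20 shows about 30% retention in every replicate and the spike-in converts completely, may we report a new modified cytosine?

Comments: That wording infers a molecule's identity from a readout shared by several kinds of molecule. Where one kind can be systematically mistaken for another, agreement between replicates says nothing about which produced the signal. A control lacking the troublesome feature will also look perfect.

In this design, the shared reference hides the U20 copies, and the spike-in lacks their modification. That modification, probably acp3U, is untouched by AlkB and often makes TGIRT insert G, so the read shows C. The whole 30% could arise this way, and you would be announcing a modified cytosine on evidence from uridines.

The result would not support the claim, because U-encoding members can create apparent retention. Amend the protocol as follows.

1. Split the RNA into untreated, AlkB-only and AlkB-plus-bisulfite libraries.
2. Assign reads to members by differences outside position 20.
3. From the AlkB-only library, estimate the C20 share, f, and the rate, e, at which U20 reads as C.
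4. Call m5C only if retention persists in assigned C20 reads or clearly exceeds (1−f)·e.
5. Otherwise exclude the site, stating that retention most likely reflects misincorporation at a modified uridine, probably acp3U.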